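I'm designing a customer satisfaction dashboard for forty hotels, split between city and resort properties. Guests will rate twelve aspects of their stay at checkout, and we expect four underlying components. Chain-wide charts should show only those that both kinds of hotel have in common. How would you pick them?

You need to recognise one structure through two different samples. If each sample is summarized alone, its summary takes on its own random error, and rotation can smear common dimensions into specific ones, so sameness gets disguised. Separate city and resort PCAs might give an identical service dimension a Tucker congruence of only .89, and the customary .95 threshold would keep it off your dashboard. Such misses are frequent even with rotation chosen to maximize agreement.

I would pick them by what it costs to treat them as identical. Standardize ratings within hotels and run a simultaneous component analysis of all forty, with the two hotel types as clusters. Require equal loadings for none, one, two, three and then all four components, noting explained variance each time. Stop just before the first substantial drop, rotate the common components on their own, and chart those.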